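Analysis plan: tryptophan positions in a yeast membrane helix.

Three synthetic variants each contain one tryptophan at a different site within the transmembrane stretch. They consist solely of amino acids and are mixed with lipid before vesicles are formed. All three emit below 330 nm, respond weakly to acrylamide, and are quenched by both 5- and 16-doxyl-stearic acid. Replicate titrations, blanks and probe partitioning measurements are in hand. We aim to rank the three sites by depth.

The sites will be ranked by standard comparison of the shallow and deep quenchers. A different treatment would be needed for a lipid-anchored peptide quenched only by 16-doxyl, where the label may be rising to an exposed residue at the interface. These variants insert through their own residues and respond to both probes. Their spectra and low water accessibility also support insertion, so the analysis will proceed as follows.

1. We will subtract the matching vesicle blank from every spectrum and correct for dilution and inner-filter effects. The same emission window will be integrated throughout.

2. Added probe concentrations will be converted to membrane concentrations using the partitioning data, so that unequal uptake is not mistaken for a difference in depth.

3. Each titration will be fitted to I₀/I = 1 + Ksv[Q], with I₀ the probe-free intensity, I the intensity at membrane probe concentration [Q], and Ksv the quenching constant. Where a plot curves, we will use its initial linear region and report the range.

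4. For every variant and preparation, we will calculate Ksv(16)/Ksv(5). A ratio clearly above one will place the site toward the bilayer center. A ratio clearly below one will place it in the upper acyl chain region. Values near one will indicate an intermediate or broadly distributed position.

5. Variants will be ordered by their mean ratios, with uncertainty estimated from independent preparations. Sites whose difference falls within that uncertainty will be reported as unresolved.

The final table will give both constants, their ratio and the emission maximum for each site. Positions will be described as approximate regions, since probes and side chains both fluctuate in a fluid bilayer.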